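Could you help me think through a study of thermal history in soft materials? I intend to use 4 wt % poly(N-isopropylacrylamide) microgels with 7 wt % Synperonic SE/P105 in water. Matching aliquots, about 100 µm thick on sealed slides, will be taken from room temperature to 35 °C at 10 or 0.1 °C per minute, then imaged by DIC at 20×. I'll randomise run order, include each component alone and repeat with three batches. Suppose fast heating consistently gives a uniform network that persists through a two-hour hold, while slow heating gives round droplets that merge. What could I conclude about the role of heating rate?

My first question is whether the slowly heated sample is simply older, since a young network might eventually coarsen into droplets. The slow ramp takes a little over two hours, but only the portion above the association temperature should count. If that is roughly 30–32 °C, the sample spends about 30–50 minutes there. The fast sample's two-hour hold comfortably exceeds this, so age alone is a poor explanation.

Next I wonder what the slide does besides holding the liquid. Glass can adsorb both microgels and Synperonic, and could pin a network in a 100 µm gap. Adsorption of roughly a milligram per square metre is negligible against about 11 grams of polymer per square metre of sample, so the composition should be unchanged. Pinning may help a network persist, but the same walls allow droplets to merge after slow heating. I would focus through the depth to confirm that the network spans the gap.

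I also consider whether the seal lets water escape during the longer run. It would take an appreciable concentration change to produce a different phase, which seems unlikely in a sealed chamber at no more than 35 °C. The fast sample also spends two hours at the highest temperature without turning into droplets. Any temperature-dependent association of Synperonic with the microgels is part of the behaviour being studied, and the single-component samples will show whether both are needed.

I would conclude that heating rate selects the structure this mixture reaches at 35 °C in these chambers. The likeliest explanation is that fast heating arrests phase separation as a network, while slow heating allows time near the transition for a still-fluid dense phase to round up and merge. That demonstrates dependence on thermal history over the observed period, although it doesn't establish the molecular mechanism or show that the network lasts indefinitely.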